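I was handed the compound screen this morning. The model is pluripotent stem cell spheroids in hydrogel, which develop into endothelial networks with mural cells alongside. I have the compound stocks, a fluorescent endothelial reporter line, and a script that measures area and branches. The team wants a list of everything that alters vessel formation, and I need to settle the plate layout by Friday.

My first instinct is to find a limiting VEGF dose to make the assay sensitive. But these cultures build networks without added factors, probably by supplying their own, so that curve could be flat. What VEGF and FGF2 mostly change is the route, with more outward sprouting when present and assembly within spheroids when absent.

Could I just omit them, then? No, because a compound that wipes out vessels in one medium may spare them in the other. I need both.

Each plate will carry every one of its compounds in basal medium and in 50 ng/mL VEGF plus 20 ng/mL FGF2, from day 2 to day 12. Each medium gets its own vehicle wells and a threshold based on their scatter. A hit in either goes on my list. I'll also look for sheets and rounded cells, which my script might count as vessels.

The supporting evidence is narrow, so I'll first confirm that our line makes networks both ways and sprouts more with supplements around day 6. Any claim of medium dependence will need a compound-by-medium interaction across independent differentiations.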